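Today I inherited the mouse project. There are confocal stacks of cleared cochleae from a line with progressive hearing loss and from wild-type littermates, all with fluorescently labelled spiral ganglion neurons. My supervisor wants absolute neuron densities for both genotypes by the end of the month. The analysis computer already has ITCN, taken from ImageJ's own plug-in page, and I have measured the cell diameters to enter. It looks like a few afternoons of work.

Correct diameters will not be enough. This copy reportedly has its threshold fixed at 0.0, so faint specks probably pass as neurons, and my densities could be more than half again too high. I need the other ITCN, from UC Santa Barbara, set to 0.1. Multiplying by 0.63 is only a rough guinea pig fallback, which I cannot assume holds for mice. After switching, I will count some identical areas from every turn blind, divide my total by the program's, and scale its counts by that ratio.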